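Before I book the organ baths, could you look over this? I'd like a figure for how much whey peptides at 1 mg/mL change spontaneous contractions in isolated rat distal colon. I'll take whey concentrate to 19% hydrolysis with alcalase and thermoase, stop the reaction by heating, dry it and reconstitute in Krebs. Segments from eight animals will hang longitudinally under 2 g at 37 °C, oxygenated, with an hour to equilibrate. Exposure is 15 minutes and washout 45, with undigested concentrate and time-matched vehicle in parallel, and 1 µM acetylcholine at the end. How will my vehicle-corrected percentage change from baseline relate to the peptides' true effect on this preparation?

The thing I notice is that the enzymes stay in your powder, and the undigested control won't contain them. Gut tissue has protease-activated receptors, and thermoase is a fairly heat-tolerant enzyme, so could carryover move the trace?

At a typical loading of roughly 1% of substrate or less, you'd have at most around 10 µg/mL of enzyme preparation in the bath, only part of it enzyme protein. Activating those receptors requires catalytic activity, and a normal stopping step, around 90 °C for 15–20 minutes, should leave very little. Alcalase is readily inactivated there, and the thermolysin-type enzyme unfolds and digests itself. What remains is a trace of denatured protein and fragments among at least a hundred times as much whey material, with no good reason to affect motility. I wouldn't expect it to shift your figure.

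The rest supports a direct reading. Time-matched vehicle corrects for rundown and the disturbance of adding solution, the concentrate shows what hydrolysis contributed, washout tests reversibility, and acetylcholine confirms that the muscle can still contract.

So your vehicle-corrected percentage should be a fair estimate of the peptide mixture's true effect at 1 mg/mL over 15 minutes, with animal-to-animal variation as the main uncertainty. Report frequency and amplitude separately, each with a confidence interval using the eight rats as your replicates, and go ahead and book the baths.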